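A chromatin biologist naturally assumes that equal doses of inducer make equal amounts of an introduced protein. Yet destroying the gene-activating cofactors CBP and p300 can increase its production. The surplus may conceal weaker binding to chromosomes, making the cofactors seem unnecessary.

Microbiologists similarly read the gene hutA as a gauge of iron hunger. In Vibrio cholerae lacking efflux pumps, an envelope stress response turns it up while other iron-regulated genes stay level. In both cases, the intervention has its own route to the signal.

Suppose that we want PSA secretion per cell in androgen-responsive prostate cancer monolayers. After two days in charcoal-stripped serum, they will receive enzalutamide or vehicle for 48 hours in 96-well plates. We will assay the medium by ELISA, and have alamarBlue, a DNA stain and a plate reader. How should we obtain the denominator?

A denominator generated by living cells is open to the same interference, since treatment can alter each cell's output. Dye reduction corresponds to protein production or hutA expression, and enzalutamide to the intervention. An inflated denominator would exaggerate PSA suppression.

Under these conditions, enzalutamide can raise alamarBlue fluorescence while DNA and ATP hold steady or dip, and cell-free controls reveal nothing. Collect the medium, then measure DNA in the same wells. Subtract blanks, divide each PSA value by its well's DNA, and compare with vehicle in stripped serum.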